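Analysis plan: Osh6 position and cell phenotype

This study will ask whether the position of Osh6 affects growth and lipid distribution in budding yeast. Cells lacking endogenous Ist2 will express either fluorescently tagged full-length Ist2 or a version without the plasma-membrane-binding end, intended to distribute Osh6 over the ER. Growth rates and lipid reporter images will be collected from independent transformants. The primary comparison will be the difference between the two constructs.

The primary comparison will depend on first validating the shortened construct. BFP-tagged Ist2 without this end mislocalizes and appears aggregated, so a direct comparison could confuse loss of working protein with relocation. Because laboratories obtain differing results, eligibility will rest on our own images.

Several transformants will be imaged beside full-length Ist2, with an ER marker. A version ending in a CAAX motif, which restores normal localization, will serve as a localization control.

To qualify, the truncation must spread evenly through the ER, including the nuclear ring. It must also be intact and recruit Osh6 there, judged against the Δ736–743 binding mutant. Function will be assessed separately.

A construct that is clumped, faint, misplaced or not imaged will be excluded. We will then try another tag, another cut point or grafts of residues 704–761 at several positions on another ER protein. As these alternatives are untested, each must meet the same criteria. Differences in growth or lipid distribution will be attributed to Osh6 relocation only for qualifying constructs.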